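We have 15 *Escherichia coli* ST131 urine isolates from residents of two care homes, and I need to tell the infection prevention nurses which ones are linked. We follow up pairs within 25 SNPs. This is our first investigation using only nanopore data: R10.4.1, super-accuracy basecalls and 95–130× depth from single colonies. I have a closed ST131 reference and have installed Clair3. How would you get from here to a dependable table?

Use two callers to nominate sites. Clair3's `--haploid_precise` can silently reject solid SNPs as heterozygous, and when all carriers lose one, no recount of Clair3's output will find it. Simply retaining heterozygous calls brings in too many false positives.

1. Map to your reference. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, then run PACU on the same alignments.
2. Filter each at about 0.8 allele frequency, setting quality cutoffs from its own scores.
3. Combine all candidates and count bases at them in all 15 isolates. Anything lacking a clear majority on both strands becomes N.
4. Examine disputes by running Clair3 without the haploid flag, rescuing only calls that PACU and the counts confirm.
5. Preserve repeats with unique alignments and typical depth, as a blanket mask sacrifices real SNPs.
6. Apply Gubbins, then compare the callers' removed regions, alleles and trees.

Check pairs near 25 SNPs using polished assemblies, since neither approach is always better. The pooling itself is unbenchmarked, so send several isolates for Illumina validation.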